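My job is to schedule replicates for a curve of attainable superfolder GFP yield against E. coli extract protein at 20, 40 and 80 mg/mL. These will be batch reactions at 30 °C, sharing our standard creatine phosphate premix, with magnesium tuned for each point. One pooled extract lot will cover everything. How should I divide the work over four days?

Lot variation would normally dictate the schedule, but a single pool removes it. The awkward part is holding a recipe fixed across a wide range of one ingredient. If the best recipe changes along that range, some points are handicapped, and replication only measures the handicap more precisely.

Here the premix fixes the nucleoside triphosphates (NTPs) at a level suited to my lowest point. At 80 mg/mL that costs roughly 80% of the ordinary yield, for reasons not yet established, so my curve would badly understate what is attainable.

The more concentrated the extract, the higher its NTP optimum. Day one therefore goes to testing 1×, 2× and 3× our usual NTPs at every point, and day two to retuning magnesium, allowing for about 3.3 mM more binding nucleotide per 1×. I expect about 2× to suit the top point and possibly less the middle, while high levels inhibit the bottom. Days three and four will each repeat the whole curve, with every point at its own optimum.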